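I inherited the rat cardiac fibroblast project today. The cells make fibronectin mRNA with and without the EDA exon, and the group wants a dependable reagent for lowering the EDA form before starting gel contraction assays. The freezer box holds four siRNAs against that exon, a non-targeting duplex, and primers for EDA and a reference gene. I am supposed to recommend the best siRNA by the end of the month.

I could rank them by EDA loss, but then my winner might be dragging down all fibronectin. The exon-skipped transcript has no binding site, yet such siblings often rise or fall consistently, depending on the duplex. I should expect an altered balance, with the skipped form usually nearer control than EDA. I cannot borrow a direction or size, because the evidence is limited and comes mostly from epithelial cells.

So I need primers for the skipping junction and a constitutive exon. I will run all the assays on each siRNA in three separate transfections, with two independent control transfections and a total-fibronectin pool each time.

My table will list T for EDA and S for the skipped form, both as 2^(−ΔΔCt), followed by T/S. The constitutive exon should read near fT + (1 − f)S, with f being EDA's starting fraction.

A repeatable change in S won't disqualify a duplex, provided T and T/S both clearly drop. I will recommend several, ideally with opposite effects on S, to help interpret the contraction assays.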